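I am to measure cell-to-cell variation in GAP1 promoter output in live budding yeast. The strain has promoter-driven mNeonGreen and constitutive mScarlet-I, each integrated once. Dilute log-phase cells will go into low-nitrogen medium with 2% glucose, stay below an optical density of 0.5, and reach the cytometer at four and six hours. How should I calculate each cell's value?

Plasmid copy number would be the obvious source of false variation, but these reporters are integrated. I am, though, starving the very cells that house my reporters, and a stress that changes how well a reporter shines can masquerade as regulation.

For this pair, the trouble comes when glucose disappears and some cells turn strongly acidic. Green dims, probably quenched, while red persists, splitting the ratio without any promoter difference. Do my conditions produce that split? Cultures this thin won't exhaust 2% glucose, and nitrogen limitation gives no clear pH split within eight hours. Both samples fall inside that window.

I'll use the standard two-colour normalisation, then. I'll exclude doublets and budding cells, subtract autofluorescence, and divide each cell's green by its red to allow for general expression. Then I'll compare the spread of those ratios at the two times.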